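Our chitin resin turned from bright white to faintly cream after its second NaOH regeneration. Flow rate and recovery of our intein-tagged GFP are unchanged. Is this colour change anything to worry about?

No, a faint cream tint is nothing to worry about. Chitin can discolour slightly after alkali treatment, and traces of lysate can add to it. Unchanged flow and recovery show that the resin is still doing its job, so keep using it.

You can usually expect four or five regenerations. Wash with three bed volumes of 0.3 M NaOH, soak for 30 minutes, then pass through another seven. Follow with about 20 volumes of water and five of column buffer, checking that the effluent has returned to the buffer's pH before loading. Avoid leaving the resin in alkali, and store it at 4 °C in 20% ethanol to prevent microbial growth.

Replace it when more fusion starts appearing in the flow-through, the bed clumps or runs slowly, or it develops dark patches or a smell. GFP makes one check easy, since green fluorescence spreading further down the bed with the same load gives early warning of falling capacity.

It is best to keep this batch for the same construct. If you ever need it for another protein, boil about 20 µL of regenerated beads in SDS sample buffer and check for carryover on a gel, because denatured GFP will not fluoresce.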